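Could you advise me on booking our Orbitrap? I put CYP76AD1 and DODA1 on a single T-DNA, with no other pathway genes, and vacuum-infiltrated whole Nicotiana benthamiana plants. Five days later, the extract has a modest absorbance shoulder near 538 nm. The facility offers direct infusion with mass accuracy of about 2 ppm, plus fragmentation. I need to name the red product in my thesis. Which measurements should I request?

Most people would infuse the extract, find m/z 551.15 fragmenting to 389, and write down betanin. However, betanin, isobetanin and gomphrenin I have the same formula, lose the same sugar and absorb at nearly the same wavelength. Better mass accuracy cannot help.

Your likeliest product is gomphrenin I. You left sugar attachment to the plant, whose own enzymes probably glucosylate betanidin at position 6. Betanin carries its glucose at position 5.

Ask for chromatography ahead of the Orbitrap, and bring standards of both compounds. You can isolate gomphrenin I from Gomphrena globosa flowers and use beetroot extract to place betanin and isobetanin. Start on C18 with a 20-minute ramp from 2% to 22% acetonitrile in 0.1% aqueous formic acid, and make sure the standards resolve. Compare retention times in the m/z 551 trace, then spike with each standard in turn. A match makes your peak grow without dividing.

Support for my prediction is still slim, and the responsible enzyme is unknown, so let those injections decide what your thesis says.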